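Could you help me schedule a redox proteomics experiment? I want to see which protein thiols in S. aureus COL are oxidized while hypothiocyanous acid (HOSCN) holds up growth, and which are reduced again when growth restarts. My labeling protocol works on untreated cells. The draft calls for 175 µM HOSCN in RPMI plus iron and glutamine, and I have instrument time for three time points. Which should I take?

Switch to LB before fixing any times, because your draft will probably give no pause to sample. It is natural to fear that broth will quench HOSCN, but COL is actually more sensitive in it. Doses of around 135–250 µM cost it one to two hours in LB, whereas supplemented RPMI lets it grow almost unhindered across that range.

Run a pilot with freshly made, filtered, and assayed oxidant. Bring three separate LB cultures to an OD540 of 0.5, then treat aliquots with 0, 95, 135, 175, and 250 µM, topping up with buffer to equal volumes. Read their density over four hours.

If 175 µM gives a pause well beyond half an hour, sample just before dosing, at 30 minutes, and once the curve regains its normal slope. Verify that colony counts have not dropped at 30 minutes, or you may be measuring oxidation in dead cells.

This unexplained difference between media rests on limited growth data. You can confirm it by giving both media 250 µM from a single preparation.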